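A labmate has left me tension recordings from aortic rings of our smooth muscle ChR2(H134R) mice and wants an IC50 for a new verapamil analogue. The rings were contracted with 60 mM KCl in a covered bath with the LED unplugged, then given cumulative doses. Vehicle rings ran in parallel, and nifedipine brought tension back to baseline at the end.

With this line, I would worry if bright light had driven the contraction, because open ChR2 apparently supplies calcium that bypasses L-type block, and it also raises cell pH. These rings were depolarized by potassium in the dark, so the opsin stayed shut and there is no light intensity to calibrate. I will analyze this as an ordinary KCl assay: express tension relative to the predrug plateau, correct for vehicle drift, and fit inhibition against log concentration to obtain the IC50.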